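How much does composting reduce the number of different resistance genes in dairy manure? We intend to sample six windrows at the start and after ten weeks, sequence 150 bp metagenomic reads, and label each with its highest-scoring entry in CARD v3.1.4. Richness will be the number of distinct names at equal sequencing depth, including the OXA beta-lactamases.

Begin with one gene. Each read covers only a fraction of it, and matches equally well every reference that is identical over that fraction. Keeping one hit conceals the tie. Different reads can therefore receive different names, which raises richness and divides abundance.

Now add shortened references. In this release, OXA-140 (705 bp) and OXA-33 (768 bp) are partial copies of OXA-4 (831 bp), so any read within either also fits OXA-4. The short entries take many of the hits, possibly through the way ties are broken. Together with OXA-31, they lead the counts where assembly gives OXA-4. If composting removed that one gene, we could record three or more losses. Equal sequencing depth would not correct this.

It follows that we must settle what the names represent before counting them.

1. Align the top-hit references with their families, comparing length and identity, and find the full-length alleles containing each short entry. Other families may or may not behave like this one, so inspect them individually.
2. Assemble each sample as one way to obtain a name. Compare complete genes with the references, examining reference coverage and runner-up hits. Repeating the read search with ties kept measures ambiguity but supplies no name.
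3. Test any name resting on tracing alone, since relatives share stretches with OXA-4 and might yield the same labels. Simulate 150 bp reads separately from OXA-4 and each close relative, including OXA-1 and OXA-31, and run the pipeline. Only OXA-4 should produce the shortened labels.
4. If so, try merging those entries into candidate OXA-4, however few hits it has itself. Count each read once and list the merged labels. Family membership is insufficient grounds, as OXA-5 and OXA-129, about 94% identical, can both be present.
5. Accept alleles supported by complete genes or reads spanning distinguishing positions. Otherwise record the family, noting any candidate that passed.

We will count each unresolved family once, use the same groupings at both dates, and report each windrow's reduction as 1 − (final richness / initial richness).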